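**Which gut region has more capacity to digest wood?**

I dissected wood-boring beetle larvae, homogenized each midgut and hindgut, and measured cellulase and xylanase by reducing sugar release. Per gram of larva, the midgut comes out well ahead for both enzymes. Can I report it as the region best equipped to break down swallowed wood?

**Best answer**

That ranking could be backward. Homogenates include wall enzymes, which probably cannot reach wood enclosed by the midgut's peritrophic membrane. The wall can hold most midgut activity, while hindgut activity lies mainly in the contents. Dividing by mass cannot fix this.

Slit fresh segments, membrane included, and rinse their contents into cold buffer without scraping. Assay contents and walls separately at each region's pH, including enzymes extracted from the wood particles with mild detergent. Rank regions by their contents. Evidence for reversal is thin and species differ, so check your own split.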